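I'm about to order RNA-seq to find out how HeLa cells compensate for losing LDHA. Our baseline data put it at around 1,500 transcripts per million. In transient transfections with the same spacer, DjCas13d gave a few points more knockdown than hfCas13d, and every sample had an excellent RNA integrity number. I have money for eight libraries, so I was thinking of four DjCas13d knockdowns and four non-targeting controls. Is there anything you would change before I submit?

I would change the enzyme to hfCas13d. Once Cas13d finds its target, it starts cutting neighboring RNAs too, and LDHA supplies enough target to activate plenty of enzyme. With DjCas13d, hundreds of genes could rise or fall and look like metabolic compensation. That can happen with excellent integrity numbers. Your controls never activate the enzyme, and four replicates would just measure the artifact precisely.

First, confirm that the baseline figure applies to your present culture conditions. Anything in the top 5% is risky, and 1,500 transcripts per million is well within that range. Nobody has established a safe lower limit.

Second, accept the slightly weaker knockdown, since hfCas13d usually changes far fewer genes. If you need more depletion, try new spacers. Turning down DjCas13d is unreliable because it can distort expression even at modest knockdown. Your pilot also says little about intrinsic potency unless you titrated the plasmids to equal protein levels.

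Third, co-transfect a fluorescent reporter that the guides do not target. Read it at 24 to 48 hours and, for each enzyme, divide the LDHA-guide signal by the non-targeting signal. A ratio that stays below one across repeats points to collateral cutting, as do extra bands beneath 28S rRNA. A normal result is no guarantee.

Fourth, make four hfCas13d libraries with the LDHA guide and four with the non-targeting guide.

Finally, see whether reporter or Cas13d reads dropped in the knockdowns. If you later profile both enzymes at similar depletion, distrust anything that appears only with DjCas13d. Confirm your main hits by a route such as CRISPR interference, because hfCas13d can also cause damage with extremely abundant targets.

The evidence covers few targets and cell lines, and other groups have had mixed results. Let your reporter pilot test this advice, and repeat it if you move to viral delivery.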